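# Match inducible protein levels before ChIP under CBP/p300 degradation

When testing whether a doxycycline-inducible protein needs CBP/p300 to occupy chromatin, it is natural to give drug and vehicle arms the same doxycycline dose and expect that losing a coactivator would, if anything, lower expression. Expression can rise instead. In human thymic epithelial 4D6 cells, 24 hours of the degrader dCBP-1 or the catalytic inhibitor A-485 slightly raises the level of inducible Gal4DBD-CTT, a fusion carrying Aire's CBP/p300-binding tail, even as its reporter activity falls. The rise is not peculiar to one compound, but its mechanism is unknown.

Brief degradation may also raise inducible Aire-FLAG when dCBP-1 covers the last 4 hours of a 24-hour induction, though this is less certain. With an 8-hour induction, 4 hours of either drug leaves Aire levels unchanged.

Extra protein could offset weaker binding and leave ChIP signal looking unchanged, although such masking isn't established. Spike-in normalisation does not correct for protein abundance. If abundance is higher or unmeasured in the drug arm, do not read unchanged signal as evidence that the cofactor is dispensable.

Lowering doxycycline in the drug arm is a workable way to match levels. For Aire-FLAG in 4D6 cells induced for 24 hours, a starting point is 0.55 μg/ml doxycycline with 0.25 μM dCBP-1 for the last 4 hours, against 1 μg/ml doxycycline with DMSO. Under these conditions, Aire signal at super-enhancers falls. It also falls after 4 hours of 3 μM A-485, apparently without lowering doxycycline, so equal doses need not hide a loss of binding. This inhibitor offers a way to corroborate the result without relying on the degrader.

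Don't assume that the rise or these doses carry over to other cell types, induction systems or unrelated transgenes, since the effect could be specific to proteins that bind CBP/p300. Don't assume that levels stay constant in those settings or for endogenous Aire, either.

Before ChIP, run a quantitative immunoblot of whole-cell SDS lysates and nuclear fractions from both arms, in triplicate, at equal doxycycline doses on your exact ChIP schedule. Confirm drug activity in the same samples, and use the whole-cell lysates to tell a real rise from a change in extraction or localisation.

Keep equal doxycycline doses when protein levels match, and when they really differ, titrate the drug arm to match the vehicle arm before comparing occupancy.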